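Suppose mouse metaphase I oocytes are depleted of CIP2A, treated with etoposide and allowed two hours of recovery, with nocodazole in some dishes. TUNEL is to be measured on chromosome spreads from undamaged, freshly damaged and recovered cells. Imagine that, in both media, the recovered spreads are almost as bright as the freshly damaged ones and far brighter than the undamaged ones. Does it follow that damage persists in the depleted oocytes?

A hasty verdict would throw out these readings because nocodazole is present, and so lose a valid result. The drug does mislead when TUNEL falls during recovery from etoposide, since substantial damage can then go unlabelled and a comet assay is needed. Here the signal stays high.

To see why that settles it, write a reading as baseline plus labelled damage: S = U + pD. U is the undamaged signal, D is the signal that the induced damage would give if fully labelled, and p is the proportion detected, between zero and one.

Subtracting the baseline gives S − U = pD. Because p cannot exceed one, D is at least S − U. Missed breaks can shrink a reading, whatever the reason they are missed, but they cannot make it large.

Now calculate the fraction of signal remaining in each replicate as (recovered − undamaged)/(freshly damaged − undamaged). The supposed readings put it near one in both media. Accept the TUNEL result and conclude that damage persists in the CIP2A-depleted oocytes.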